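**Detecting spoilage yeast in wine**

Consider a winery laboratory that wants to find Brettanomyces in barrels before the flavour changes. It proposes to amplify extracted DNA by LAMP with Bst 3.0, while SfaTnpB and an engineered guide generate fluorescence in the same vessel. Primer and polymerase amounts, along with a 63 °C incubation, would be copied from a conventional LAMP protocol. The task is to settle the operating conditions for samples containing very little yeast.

The borrowed protocol makes no allowance for SfaTnpB, which primers and polymerase in combination inhibit. At full strength and 54–65 °C, DNA accumulates while the reporter stays silent. At 63 °C, it is a good bet that heat sapping the hindered enzyme does much of the damage. The pair's best range is 46–48 °C, in a diluted mix with roughly a third of the usual primer share. Gels undervalue such reactions, which can shine without a ladder. The winery should begin at 48 °C with 1.2 μl primer mix per 35 μl and measure sensitivity by fluorescence from serially diluted yeast DNA.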